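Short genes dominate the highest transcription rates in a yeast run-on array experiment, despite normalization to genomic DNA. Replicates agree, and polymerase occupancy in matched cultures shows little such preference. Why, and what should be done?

My best bet is a length bias from the run-on reaction combined with probe placement. Label is skewed toward 3' ends, possibly because polymerases travel downstream during labeling, so signal depends on both gene length and probe position. Genomic DNA corrects for the amount of hybridizable DNA in a spot, but not for where nascent label lies. Replicates share the bias, so they agree. Occupancy has no run-on labeling step, so treat the decline beyond its trend as an artifact.

First rule out a simpler mistake, which is dividing by length twice. The ratio of run-on to genomic DNA already approximates polymerase density, so a further division by ORF length inflates short genes. Plot log(run-on/occupancy) against log length. A slope near minus one suggests that error, while a shallower curve or a step where probe design changes suggests the assay.

If the calculation is sound, correct for uridine content and convert both log2 datasets to z-scores over shared genes. Fit a loess curve against length for each assay, starting with a 20% span and treating full-length and partial probes separately. Subtract the difference (run-on curve minus occupancy curve) from the run-on z-scores, then multiply by the original log2 run-on SD and add back its mean. Removing only the step between probe designs leaves the bias within each. Using occupancy as the reference preserves real biology, assuming its trend is real, since many short genes, including ribosomal protein genes, are highly transcribed.

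Confirm that the corrected trend follows occupancy with no extra step. Then rerank and check several short and long genes by brief 4-thiouracil labeling. If they still disagree, compare only within length bins.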